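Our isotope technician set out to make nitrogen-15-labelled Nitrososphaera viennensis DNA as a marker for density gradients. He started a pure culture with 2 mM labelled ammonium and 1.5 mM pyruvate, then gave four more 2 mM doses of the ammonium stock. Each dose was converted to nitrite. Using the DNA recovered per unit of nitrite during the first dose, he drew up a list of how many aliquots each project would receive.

Pair every 2 mM dose of ammonium with at least 1 mM pyruvate. The starting medium was adequate, but the feeds brought cumulative ammonium to 10 mM, which calls for 5 mM pyruvate. He is 3.5 mM short.

This organism depends on pyruvate to mop up peroxide, and each feed draws down the supply. After it is depleted, the cells can keep turning expensive label into nitrite without making new cells. Complete conversion of the doses is thus no assurance that DNA accumulated, and his list probably promises too much.

He should extract a small sample now, measure its DNA fluorometrically, and scale that amount to the culture volume. Dividing by the DNA per aliquot gives a list he can defend.

If he needs more, he should make up the missing pyruvate, resume paired feeds, and count cells to see that growth returns. The true minimum ratio has not been established, so those counts matter. A purity check is also needed, since bacteria growing on pyruvate would add their own DNA to the marker.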